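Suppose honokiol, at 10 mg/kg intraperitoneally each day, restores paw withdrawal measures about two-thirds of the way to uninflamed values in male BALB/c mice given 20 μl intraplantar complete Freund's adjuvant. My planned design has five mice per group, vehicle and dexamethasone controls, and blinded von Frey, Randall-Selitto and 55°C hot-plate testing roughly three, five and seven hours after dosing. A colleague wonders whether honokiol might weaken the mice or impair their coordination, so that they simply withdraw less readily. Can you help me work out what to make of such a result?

If this result proved misleading despite good controls, the likeliest explanation would be that all three tests require a movement. Vehicle, dexamethasone and blinding cannot distinguish a mouse that feels less from one that responds sluggishly. Honokiol also enters the brain and enhances GABA-A receptor activity, so your colleague has a real mechanism in mind.

The dose and timing count against it, though. Overt sedation and muscle relaxation are generally associated with substantially higher doses than 10 mg/kg, and honokiol is cleared fairly quickly. Any motor effect should be strongest soon after injection and fading well before your three-to-seven-hour window, with little accumulation from daily dosing. To mimic two-thirds recovery, it would have to substantially blunt both simple withdrawal reflexes and coordinated hot-plate responses for hours. Impairment that large would probably show in gait, posture or handling, and mild calming is unlikely to be enough.

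You can check this cheaply by measuring the uninjected paw in the same mechanical testing sessions. General weakness should raise its thresholds too, whereas relief of inflammatory hypersensitivity should mainly affect the injected side. Rotarod or grip strength at three hours would answer your colleague directly, but I would regard that as supporting evidence and wouldn't hold up the study for it.

I would read your result as a real, partial reduction of inflammatory mechanical and heat hypersensitivity in these male mice, with motor impairment an unlikely explanation. Treat two-thirds as an approximate effect size, and leave open whether honokiol acts by reducing inflammation in the paw or by acting on nociceptive signalling, since either would give this pattern.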